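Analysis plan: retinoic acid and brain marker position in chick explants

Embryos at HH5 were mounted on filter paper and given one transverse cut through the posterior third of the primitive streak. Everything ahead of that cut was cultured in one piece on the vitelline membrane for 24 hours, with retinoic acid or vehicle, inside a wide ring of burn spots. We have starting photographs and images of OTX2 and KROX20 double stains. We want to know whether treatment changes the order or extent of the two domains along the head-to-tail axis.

The cut lies well behind the node, so each explant keeps its node, anterior streak and a continuous midline through the neural plate. Marker order becomes misleading when the node and streak are cut out and the slot is left open under loose confinement. The separated halves then fold independently, collide and protrude backwards into the gap, often carrying OTX2 behind KROX20. Such explants need their edges pushed together and a close barrier all around. Ours have neither separated halves nor a slot, so we will use the cultures as they are and read position in the usual way.

1. Code the images so that the scorer does not know the treatment.
2. Confirm the starting stage from each photograph, because stage can affect which markers appear. Exclude explants that were wrongly staged, died or detached, and report exclusions by group.
3. Align each stained image with the original head-to-tail axis recorded in its starting photograph.
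4. Score each marker as present or absent. Report a missing marker as its own outcome, since order cannot be scored without both.
5. Where both are present, record whether OTX2 lies anterior to KROX20.
6. Measure the length of the OTX2 domain and the distance from its posterior edge to the first KROX20 stripe. Use one thresholding rule throughout. Report lengths both in micrometres and as fractions of neural tissue length, so that general stunting can be recognised.
7. Treat each embryo as one replicate. Compare presence and order between groups with Fisher's exact test, and compare lengths with a linear model containing treatment and culture day. Give effect sizes with 95% confidence intervals.

We expect vehicle controls to show OTX2 ahead of KROX20. A consistent difference in the treated group will be reported as an effect of retinoic acid on brain patterning.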